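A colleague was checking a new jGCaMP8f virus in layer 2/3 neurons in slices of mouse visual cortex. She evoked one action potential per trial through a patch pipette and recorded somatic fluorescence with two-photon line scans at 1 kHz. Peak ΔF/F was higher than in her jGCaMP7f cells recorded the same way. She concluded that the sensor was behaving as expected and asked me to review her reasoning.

Her reading is right. The expected ranking reverses for grating responses imaged at 30 Hz, where jGCaMP8f gives about 0.4 times the jGCaMP7f peak. There, frames miss brief maxima, and quick decay probably limits build-up over spike trains. She measured isolated spikes every millisecond, so the peak was well sampled and there was no train to build up. Single-spike sensitivity is the appropriate expectation, and jGCaMP8f should come out ahead. She can average trials within each cell, compare the groups as usual and report the peaks without adjustment.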